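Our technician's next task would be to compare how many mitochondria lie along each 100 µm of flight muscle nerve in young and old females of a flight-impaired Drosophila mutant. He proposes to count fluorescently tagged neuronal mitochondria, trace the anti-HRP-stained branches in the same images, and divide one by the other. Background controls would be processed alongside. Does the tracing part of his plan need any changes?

Tracing falls short when length is taken as evidence of healthy synapses, because aging females of several flight-impaired mutants retain or extend these nerves while synaptic markers disappear from their terminals. Here, length is simply the denominator for a mitochondrial count. He needs to know how much nerve is in the image, and the anti-HRP membrane stain supplies that regardless of synaptic condition. He should go ahead as proposed, calculating 100 × mitochondria / traced micrometers for each fly and comparing the change with age between genotypes.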